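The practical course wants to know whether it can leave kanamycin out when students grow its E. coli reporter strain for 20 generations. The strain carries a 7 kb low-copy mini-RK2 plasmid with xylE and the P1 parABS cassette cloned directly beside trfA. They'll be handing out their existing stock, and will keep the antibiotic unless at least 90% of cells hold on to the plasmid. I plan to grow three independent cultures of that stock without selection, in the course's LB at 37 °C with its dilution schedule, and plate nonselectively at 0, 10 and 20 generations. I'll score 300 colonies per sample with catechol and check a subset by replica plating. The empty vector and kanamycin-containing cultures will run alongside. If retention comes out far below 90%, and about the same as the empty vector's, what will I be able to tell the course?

Keeping 90% of cells plasmid-bearing after 20 generations allows a net loss of only about half a percent per generation. With 300 colonies, sampling uncertainty near that threshold is roughly three or four percentage points, so a result far below it in three independent cultures would be hard to blame on chance.

Your design also covers the main ways a low count could mislead. If the stock already contains many plasmid-free cells, generation zero will show it. If colonies keep the plasmid but fail to turn yellow, they should still grow on the kanamycin replicas, and the selected cultures will expose a general staining problem. Plasmid-free cells might outgrow the others and exaggerate the apparent segregation rate, but they would do the same in the students' flasks, so that belongs in your measurement.

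The resemblance to the empty vector is harder to interpret. More ParB does not necessarily mean better retention, because it can spread from parS and silence neighbouring DNA. With trfA directly alongside, there is a risk that reduced replication offsets the benefit of partitioning. An inactive cassette could give the same numbers, so you couldn't conclude that parABS does nothing, or that it would fail in another position.

That ambiguity doesn't affect the course, though. They are handing out this stock, with this arrangement of genes, and you are testing it in their medium, at their temperature and for their full growth period. Either explanation leaves their students with too few plasmid-bearing cells. Even good retention at ten generations wouldn't rescue a practical that needs twenty.

Provided the starting samples and selected cultures score as expected, you can tell them with high confidence that their existing strain misses the 90% requirement without selection, and that they should keep the kanamycin. Run the experiment as planned.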